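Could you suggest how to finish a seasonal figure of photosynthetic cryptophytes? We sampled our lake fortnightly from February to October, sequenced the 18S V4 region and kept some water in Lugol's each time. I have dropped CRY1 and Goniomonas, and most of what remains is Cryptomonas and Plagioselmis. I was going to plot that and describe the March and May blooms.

Draw the figure from your preserved water. Cryptophytes lacking chloroplasts can be numerous and appear to hide under those same genus names, so either peak could be largely heterotrophic despite your exclusions. Settle a known volume from every date, count only chloroplast-bearing cryptophytes and plot cells per milliliter. Show the reads separately, labeled as plastidic and aplastidic combined. No constant will convert them, because the mixture changes through the year. This concern rests on limited evidence, but your counts will establish whether March and May were both algal blooms.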